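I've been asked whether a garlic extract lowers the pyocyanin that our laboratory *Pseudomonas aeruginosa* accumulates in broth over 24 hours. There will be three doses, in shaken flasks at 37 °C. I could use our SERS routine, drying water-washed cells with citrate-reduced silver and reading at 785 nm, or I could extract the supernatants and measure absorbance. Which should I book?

The first route throws away the liquid I'm asking about, then puts the cells through a harsh step before reading them. When preparation damages washed cells, the signal probably comes from whatever they held at harvest. That is a passing stock, and it needn't follow the total exported over a day.

Here the harsh step is drying, and the export is pigment. My untreated flasks could be full of pyocyanin while their cells showed almost none. With nothing for the extract to reduce, I might dismiss a treatment that works.

Drying with silver appears to release pyocyanin on a schedule of its own. In a common laboratory strain it dominates washed-cell spectra at about 6 hours, yet is insignificant at 3 hours and at 24, when the broth is blue-green. Moving to 6 hours wouldn't rescue me, since I'd still be measuring the wrong pool. I'll book the absorbance assay, using filtered 24-hour supernatants, a pyocyanin standard curve and a garlic-in-medium blank, and record culture density at each dose.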